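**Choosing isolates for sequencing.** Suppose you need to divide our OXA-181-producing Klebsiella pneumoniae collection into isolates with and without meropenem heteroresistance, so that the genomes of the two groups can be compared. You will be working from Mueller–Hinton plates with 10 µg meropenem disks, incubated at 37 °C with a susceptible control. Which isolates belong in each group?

1. Measure diameters at the standard time, because breakpoints assume it.
2. Leave isolates with clear 20-hour zones unassigned. Colonies can still emerge, so sorting now risks mixing the groups.
3. Reincubate their plates and the control until hour 40. Rerun if the control zone contains growth.
4. Use isolates that remain clear as comparators, calling them only screen-negative.
5. Regard colonies as presumptive despite a clean control, since they may be ordinary survivors regrowing after enzymatic drug depletion.
6. Check their species and promptly test minimum inhibitory concentrations. Assign isolates to the heteroresistant group when colony values clearly exceed the parent's, and hold the others for population analysis profiling.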